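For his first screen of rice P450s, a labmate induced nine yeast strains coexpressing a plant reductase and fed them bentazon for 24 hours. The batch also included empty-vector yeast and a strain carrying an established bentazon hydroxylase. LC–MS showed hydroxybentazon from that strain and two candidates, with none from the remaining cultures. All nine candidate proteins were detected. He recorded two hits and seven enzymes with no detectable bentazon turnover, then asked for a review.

The usual approach is to score enzymes from a single assay format, and its flaw is that the format may hide activity toward a particular substrate. That matters when the only successful control used a different herbicide. Cultures that convert bentazon, for example, can give nothing from nicosulfuron even though their microsomes oxidize it.

That gap is absent here. His question concerns bentazon, and an established hydroxylase converted bentazon in the same batch of intact cells. The herbicide evidently reached the enzyme, the cells supplied NADPH, and the product could be detected. The clean empty-vector culture shows that the yeast itself was not responsible.

His scoring should stand, and he does not need to prepare microsomes to support it. He can report the seven negatives with the feeding conditions and detection limit, show both controls, and take the two hits forward. His wording is appropriately limited to turnover, since peak sizes from cultures do not give specific activities.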